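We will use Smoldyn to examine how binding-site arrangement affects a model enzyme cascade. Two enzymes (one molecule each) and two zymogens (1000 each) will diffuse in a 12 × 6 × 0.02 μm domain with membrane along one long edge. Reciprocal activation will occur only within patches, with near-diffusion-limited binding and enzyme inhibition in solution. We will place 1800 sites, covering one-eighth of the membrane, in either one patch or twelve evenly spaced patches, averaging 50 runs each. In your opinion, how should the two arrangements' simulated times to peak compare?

I start with what differs between the arrangements. The total site number and local density are the same, but one has a single 1.5 μm patch and the other has 0.125 μm patches spaced 1 μm apart. With near-diffusion-limited binding, I expect delivery to matter a great deal. Molecules approaching one large patch compete for the same depleted region, whereas scattered patches collect from the whole length of the domain.

I wonder whether the thin slab could itself create the difference, since diffusion is effectively two-dimensional and capture depends only logarithmically on patch width. For absorbing patches, I roughly estimate a mean arrival time of 12 μm²/D to reach the membrane, where D is the diffusion coefficient, plus a search term of about 37 μm²/D for one patch or 3 μm²/D for twelve. That makes delivery about three times faster with twelve. The geometry sets the size of this advantage and makes it level off as patches multiply, but subdivision also improves capture in three dimensions, so it does not create the direction.

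I also ask whether splitting the sites could stall the feedback, because enzymes must survive in solution to seed other patches. Each small patch still has 150 sites, enough to hold both partners, and its neighbours are only about 1 μm away. Inhibition would have to destroy most enzymes over that distance to isolate the patches, and then the starting enzymes would seldom reach the membrane in either arrangement. Some runs may well die out, so I would count those separately, since they have no meaningful peak time.

I expect the twelve patches to peak sooner than the single patch. The advantage could approach roughly threefold if transport dominates, and will be smaller to the extent that catalysis and unbinding set the pace. Its magnitude will be specific to this slab geometry.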